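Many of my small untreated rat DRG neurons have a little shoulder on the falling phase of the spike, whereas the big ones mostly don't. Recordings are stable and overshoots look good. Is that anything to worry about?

No, that shoulder is normal. It is a classic feature of small DRG neurons, many of which are nociceptors, and with stable recordings and good overshoots there is nothing to fix.

It comes from inward current that continues during repolarization, mainly through TTX-resistant Nav1.8 sodium channels and high-voltage-activated calcium channels. Most large neurons are low-threshold mechanoreceptors or proprioceptors, whose fast sodium and potassium currents give a narrow spike with a smooth fall. An occasional large cell with a shoulder is also expected, since some nociceptors are large.

Keep these cells, and note the shoulder alongside diameter or capacitance. It is easiest to score from dV/dt, where the falling phase shows two negative peaks instead of one. It suggests a nociceptor but doesn't prove it. If you later compare spike widths between treatments, compare within size classes and measure the first spike from a consistent baseline voltage, since spikes broaden during trains and a different mix of cells can look like a treatment effect.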